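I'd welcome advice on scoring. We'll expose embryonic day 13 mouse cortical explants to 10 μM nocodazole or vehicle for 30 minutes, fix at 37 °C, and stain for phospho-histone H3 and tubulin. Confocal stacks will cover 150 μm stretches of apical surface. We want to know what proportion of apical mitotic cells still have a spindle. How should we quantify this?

Cold-induced spindle loss is the usual concern, but your warm fixation avoids it. Sampling by length raises another, since a reference altered by treatment biases anything divided by it. A fall in the lipid PIP2, for instance, can disappear when it is expressed against a precursor that also falls.

Nocodazole can indeed thin the wall and lengthen its surface 1.2–1.3-fold, cutting mitoses per length by about 20%. Labs differ, so anyone reporting density should measure that expansion and multiply by it.

Your question, though, is a proportion among mitotic cells. Moving them apart leaves it unchanged, because length never enters the calculation. Score each fully captured apical mitotic cell on coded images, divide those with spindles by the total scored, and compare groups using one proportion per explant.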